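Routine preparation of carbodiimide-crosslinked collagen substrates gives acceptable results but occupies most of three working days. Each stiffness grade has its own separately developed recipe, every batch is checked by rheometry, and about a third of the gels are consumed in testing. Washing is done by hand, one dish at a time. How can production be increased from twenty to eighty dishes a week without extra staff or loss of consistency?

Make one large weekly batch from a common base gel, wash it in bulk, and test small companion samples. Eighty dishes should then be realistic, since most of your labour comes from repetition. I'd make the changes in this order:

1. Wash dishes together in racks in covered sterile baths with gentle rocking. Keep grades separate so residual crosslinker cannot stiffen softer gels. If gels lift, use a repeating dispenser and an aspirator with a depth stop.
2. Cast three rheometry samples per grade alongside each batch, matching the dishes' thickness and treatment. Recovering the third now lost to testing raises usable output by up to half.
3. Replace the separate recipes with one collagen concentration, volume and gelation schedule, varying only the carbodiimide soak. One calibration curve then sets every grade, although an extreme grade may still need its own collagen concentration.
4. Chart the results, and after about five consistent batches, routinely test only the softest and stiffest grades. Resume full testing after a reagent lot change or an out-of-range result.

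Cast and crosslink on day one, wash overnight, and test on day two. Work in timed groups of twenty, dissolving carbodiimide fresh for each, and reserve a single collagen lot.

Before switching completely, run forty dishes alongside the current method and compare stiffness and cell viability, which will reveal inadequate washing.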